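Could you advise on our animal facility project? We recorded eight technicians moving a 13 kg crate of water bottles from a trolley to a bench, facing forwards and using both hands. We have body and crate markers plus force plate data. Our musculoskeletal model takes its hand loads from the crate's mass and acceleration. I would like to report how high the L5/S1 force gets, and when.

Check the first and last quarters of each lift before reporting anything. There the trolley or bench carries weight that your model gives to the hands, so spinal peaks can be up to about 25% too high and shifted towards pickup or placement. Compare them with trials using force-measuring handles, or check that the maximum vertical pelvis residual, the model's artificial balancing force, stays below 5% of peak net external force. Whole-lift averages can hide the error. Distrust peaks wherever the residual spikes. Findings differ between laboratories, so test this on your own recordings.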